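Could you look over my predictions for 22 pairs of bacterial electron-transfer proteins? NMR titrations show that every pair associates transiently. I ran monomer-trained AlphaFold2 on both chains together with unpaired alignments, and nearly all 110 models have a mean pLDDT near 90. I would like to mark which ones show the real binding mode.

That average mostly reflects folding and says little about docking. Even pTM and interface pLDDT tend to separate poses less well than interface energy does. Begin with Rosetta FastRelax, tethering backbone and side chains to their input positions with ramping disabled, so clashes cannot swamp the score. Next, sort by InterfaceAnalyzer's REF15 cross-interface energy and tentatively mark anything at about −16 Rosetta units or lower. Other groups have had mixed success, and small interfaces score more weakly, so check the advantage and recalibrate the cutoff using solved electron-transfer complexes.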